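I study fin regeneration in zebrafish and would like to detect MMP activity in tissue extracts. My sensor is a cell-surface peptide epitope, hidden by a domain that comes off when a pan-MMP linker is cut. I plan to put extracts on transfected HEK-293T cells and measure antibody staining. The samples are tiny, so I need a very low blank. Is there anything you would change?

Your sensor cells could fill that blank themselves. HEK-293T produces MMP-2, -11, -15, -16 and -17 and may expose nearly all the epitope before any extract arrives. Evidence is sparse and differs across labs, so stain extract-free cells alongside a sensor with a same-length 3C linker. If only yours lights up, move to cells lacking all five genes, since marimastat will probably leave background. After normalizing for expression, confirm that (no extract − mock)/(unmasked − mock) matches the 3C sensor and that added MMP restores roughly full staining.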